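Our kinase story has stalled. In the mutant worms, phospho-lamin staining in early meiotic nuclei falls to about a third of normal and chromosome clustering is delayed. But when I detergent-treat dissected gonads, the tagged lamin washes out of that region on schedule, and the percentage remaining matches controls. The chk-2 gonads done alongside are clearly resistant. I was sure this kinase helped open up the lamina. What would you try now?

I would measure lamin distribution in unextracted gonads before giving up on the kinase. A third of normal phosphorylation may be enough for lamin to wash out, yet too little for its normal shift from rim to nuclear interior at meiotic entry. Your chk-2 control shows that you can detect strong resistance, but not necessarily a partial effect.

In single equatorial confocal planes, divide mean rim by mean interior intensity, subtracting background from both. For each gonad, divide the average early meiotic ratio by the mitotic one. Wild type should fall below 1 and chk-2 stay near 1. A rise toward 1 in your mutant would support your model. There is no established cutoff, so compare genotypes directly, with gonads as replicates.

If that is unclear, try a gentler, shorter extraction. Titrate on wild type, starting with 0.05, 0.1 and 0.25% Triton for two minutes, until about half the early meiotic signal remains. Then run control, mutant and chk-2 for 0, 1, 2 and 5 minutes, with about ten gonads per point, and repeat the most informative time on three days. Normalize to the mitotic nuclei in each gonad and score by rows from meiotic entry. Use a marker such as HTP-3 for staging in both assays, since delayed clustering makes DAPI crescents unreliable.

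Slower loss in the mutant would also support your model. If both assays look normal, I would consider these explanations, in order:

- Another kinase may supply enough phosphorylation. Combine your mutant with partial depletion of CHK-2 or PLK-2 and look for more resistance than either gives alone. If your allele retains activity, try a null or germline degron first.
- The sites your antibody sees may not control solubility. Mutate those residues to alanine and repeat both assays. That strain also tells you how much of the remaining staining is background.
- The kinase may promote clustering by another route. Stain for SUN-1 Ser8 and Ser12 phosphorylation and for PLK-2 at pairing centers. If these are also weak or late, the lamin change could reflect a general delay in meiotic signaling.

The most useful fallback is live tracking of SUN-1 aggregates, with and without mild lmn-1 RNAi or a phosphomimetic lamin. Rescue of movement and clustering would argue that the lamina is the relevant obstacle, although failure to rescue would be inconclusive. For now, you can say that the kinase is needed for full lamin phosphorylation and timely clustering.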